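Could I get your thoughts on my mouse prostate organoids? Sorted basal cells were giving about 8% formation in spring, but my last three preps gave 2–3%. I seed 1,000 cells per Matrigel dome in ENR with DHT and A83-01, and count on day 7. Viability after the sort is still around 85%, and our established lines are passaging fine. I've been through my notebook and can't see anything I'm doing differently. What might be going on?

My best bet is a reagent that has aged or changed lot. Established lines passaged as fragments tolerate conditions that freshly sorted single cells won't, so they don't clear your medium.

1. The medium or Matrigel may have weakened. Check lot changes since spring, make fresh EGF, A83-01 and DHT, and replace any conditioned medium. Keep domes at 70% Matrigel or more. You don't mention Y-27632, so include it fresh at 10 µM from digestion through the first week.
2. Digestion or sorting may have become harsher, which immediate viability can miss. Check the enzyme lot and ask the facility about changes. Use a 100 µm nozzle at about 20 psi and collect into cold medium.
3. Your gate may contain fewer basal cells. Compare the plots with spring's, stain sorted cells for KRT5 or p63, and retitrate antibodies if purity has slipped.

To separate these, split your next prep between current and fresh medium, each in current and borrowed, proven Matrigel, with three domes per condition. Alongside, seed single cells from an established line, both sorted and unsorted. Rescue by fresh reagents identifies the culprit, while poor growth only after sorting implicates the sorter.

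If neither shows up and purity is good, try new collagenase and check the mice's age and source. Recount on day 10 too, in case growth is simply slower.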